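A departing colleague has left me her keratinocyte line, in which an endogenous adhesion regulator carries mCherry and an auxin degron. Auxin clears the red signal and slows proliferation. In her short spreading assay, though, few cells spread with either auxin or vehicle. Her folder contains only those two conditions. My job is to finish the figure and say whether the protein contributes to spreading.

Few cells spread even with vehicle, and that control carries mCherry too. The fusion could already be too weak for spreading while still supporting proliferation, leaving auxin nothing to reduce. I will repeat this assay beside the untagged parent, with and without auxin, three times, and calculate 1 − (tagged vehicle/untreated parent). If it is near zero, the line stays. If it is large, I will rebuild with only a linker, minimal degron and HA, select with a separate drug marker and check depletion by immunoblot. Size is only the likely culprit, so the replacement faces the same comparison.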